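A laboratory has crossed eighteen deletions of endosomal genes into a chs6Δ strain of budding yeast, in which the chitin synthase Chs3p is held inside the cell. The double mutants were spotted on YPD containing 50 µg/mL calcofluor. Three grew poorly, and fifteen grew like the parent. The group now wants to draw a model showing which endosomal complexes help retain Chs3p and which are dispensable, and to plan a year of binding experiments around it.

The model depends on the fifteen negatives, and these are not yet secure. On YPD at this dose, a strain with partly restored chitin can look fully resistant. Doubling the dose is a poor remedy, since 100 µg/mL can inhibit trafficking mutants that have no extra chitin. Retest all eighteen on buffered synthetic complete medium, where cells reportedly make more chitin and modest restoration can become visible.

1. For one liter, combine 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL. Sterilize and cool.
2. Add 100 mL sterile 0.7 M potassium phosphate, pH 7.0, without which the dye precipitates. Then add calcofluor (Fluorescent Brightener 28) to 50 µg/mL. Pour matching plates without dye.
3. Pilot wild type, chs6Δ, chs6Δ apl2Δ (strong restoration), chs6Δ apl6Δ (weak restoration) and chs6Δ apl1Δ (nonspecific sensitivity). Supporting evidence is limited and comes from the YPH499 background, so find the lowest dose that distinguishes your weak control from chs6Δ while sparing the nonspecific control.
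4. Spot tenfold dilutions of the mutants beside these controls. Incubate at 30°C and score on days two and three. Keep every strain with reproducible, dye-dependent inhibition relative to chs6Δ, whatever it did on YPD.
5. Measure chitin in candidates and doubtful negatives. Extract 35–50 mg of cells in 6% KOH at 95°C for 90 minutes, wash the pellet, and digest with chitinase at pH 6.0 and 37°C for 18 hours. Assay N-acetylglucosamine with borate and dimethylaminobenzaldehyde at 570 nm against 0–2 mM standards.
6. Calculate nmol/mg as concentration (mM) × digest volume (µL) ÷ cell mass (mg). Normalize to wild type and compare with chs6Δ across independent experiments.

Enter a complex in the model as a candidate retention factor only if its loss raises chitin. Fractionation can then test whether Chs3p itself reaches the surface.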